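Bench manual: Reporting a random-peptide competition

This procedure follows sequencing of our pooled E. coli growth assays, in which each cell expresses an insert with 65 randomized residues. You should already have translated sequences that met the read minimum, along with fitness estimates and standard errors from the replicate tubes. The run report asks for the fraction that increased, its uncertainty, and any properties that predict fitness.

Supposedly random inserts can be near-identical relatives that pass read filters in every replicate.

1. Cluster by single linkage on pairwise edit distances, choosing a cutoff where membership is stable, because long peptides almost never match closely by chance.
2. Check family sizes, since one can hold a fifth of the sequences and typical sizes are uncertain.
3. Calculate the fraction and interval using only each family's most precise member, because counting relatives separately distorts the rate and understates uncertainty.
4. Give regressions a random effect for family, so that one lineage cannot dominate.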